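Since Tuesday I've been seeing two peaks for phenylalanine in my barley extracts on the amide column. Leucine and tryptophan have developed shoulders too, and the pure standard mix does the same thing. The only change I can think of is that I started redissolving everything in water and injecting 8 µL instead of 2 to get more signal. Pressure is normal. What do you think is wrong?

The water injection is almost certainly the cause. Water is the strong solvent on an amide column, so 8 µL carries part of each analyte ahead, splitting early peaks like Phe, Leu and Trp.

- Redissolve samples and standards in about 75 to 80% acetonitrile and return to 2 µL. Dissolve in the water portion first, then add acetonitrile and spin.
- For more signal, redissolve in a smaller volume, or try 3, 4 and 5 µL until peak shape suffers.
- Rescue existing extracts with three volumes of acetonitrile, or dry and redissolve them to avoid dilution.

One standard injected the old way should confirm this. If it still splits, remake the inlet fitting and replace the guard before suspecting a column void. Rerun anything you quantified since Tuesday.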